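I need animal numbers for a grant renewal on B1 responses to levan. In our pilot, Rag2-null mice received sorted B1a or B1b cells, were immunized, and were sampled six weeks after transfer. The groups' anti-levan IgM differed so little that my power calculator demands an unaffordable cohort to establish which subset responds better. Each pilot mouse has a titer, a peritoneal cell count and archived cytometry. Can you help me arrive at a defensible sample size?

Postpone the power calculation until you have related each pilot titer to that mouse's recovered B1a and B1b numbers. Animals injected with B1a cells sometimes finish with both populations, whereas those given B1b cells largely keep their phenotype. This can shrink the gap you entered into the calculator. Neither extra mice nor normalization to all B cells removes that bias. The pattern has only modest support and is not seen in every lab, so establish whether your pilot shows it.

1. Reopen the cytometry and define B1 cells independently of CD5, as CD19-positive, CD43-positive, CD23-negative, IgM-high and IgD-low. Set the CD5 cutoff from a staining control and unmanipulated wild-type cells.
2. For both subsets in every animal, compute number = live peritoneal count × fraction of live cells. Chart the results by injected population.
3. Confirm reconstitution with total IgM, then chart anti-levan IgM against each subset number. Use Spearman correlations, and examine each group separately so that a group offset does not pass for a trend.
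4. Repeat with total B1 number. An equally good prediction points toward general engraftment.
5. Fit log(anti-levan IgM) = a + b × log(B1a + 1) + c × log(B1b + 1) only if the pilot is large enough and the counts vary fairly independently. Otherwise, treat it as descriptive.
6. Choose the calculation. If the grafts stayed true, size the study as a two-group comparison. If they mixed, simulate cohorts using the pilot's counts and scatter, and find the size that detects the smallest difference between b and c that you care about. Try pessimistic assumptions too.

Budget for unimmunized recipients and splenic antibody-secreting cell counts, since responders may lose CD5 and leave the cavity. Include congenic or allotype-marked donors if you intend to distinguish conversion from outgrowth.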